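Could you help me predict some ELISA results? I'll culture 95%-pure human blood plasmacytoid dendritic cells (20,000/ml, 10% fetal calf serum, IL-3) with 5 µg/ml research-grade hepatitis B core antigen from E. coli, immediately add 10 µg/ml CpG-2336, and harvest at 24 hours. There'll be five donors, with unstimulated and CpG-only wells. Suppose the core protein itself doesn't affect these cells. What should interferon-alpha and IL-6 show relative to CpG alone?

Protein made in E. coli may carry endotoxin, but human plasmacytoid dendritic cells have little TLR4 and barely respond to it. Any effect would have to come through contaminating cells. These total only about 1,000 per ml, and just a fraction will be monocytes. A few hundred monocytes per ml might add, very roughly, tens of pg/ml of IL-6 at most, and should make too little IL-10 or TNF to suppress interferon appreciably. That is unlikely to stand out against the CpG response and its variability.

Expect both cytokines to be about the same as with CpG alone within each donor, with strong interferon-alpha, more modest IL-6, and little of either in unstimulated wells.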